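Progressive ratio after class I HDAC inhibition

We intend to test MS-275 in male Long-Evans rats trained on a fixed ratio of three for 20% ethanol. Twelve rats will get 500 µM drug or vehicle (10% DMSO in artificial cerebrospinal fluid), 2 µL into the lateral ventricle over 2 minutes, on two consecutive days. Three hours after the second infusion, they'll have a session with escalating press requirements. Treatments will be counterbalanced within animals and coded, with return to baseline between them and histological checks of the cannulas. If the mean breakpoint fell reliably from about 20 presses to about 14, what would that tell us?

Let's begin with what the breakpoint measures: the largest press requirement a rat completes for one more delivery of ethanol. Going from 20 to 14 is a 30% fall, probably a step or a few on the schedule. Each rat is its own control, and the DMSO, infusion and handling are matched. Counterbalancing and return to baseline make order effects or lingering drug poor explanations.

Could the rats simply be less able to press? We would need enough slowing or incoordination to make an animal abandon a run of 15 to 20 presses, which is light work for a trained rat. Our dose is 500 µM times 2 µL, or 1 nmol, about 0.4 µg per infusion. That can act on tissue near the ventricle but is negligible as a whole-body dose. MS-275 is not a typical sedative, and we test three hours later, when any brief disturbance from the infusion should have passed. Breakpoint also tolerates modest slowing, provided the session allows ample time. A motor deficit is possible, but we have no particular reason to expect one large enough. We can check the session records: normal early press rates and reward collection followed by earlier quitting would argue against it.

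We should also ask whether the drug reduces effort for any reward. This design doesn't distinguish that from an effect peculiar to ethanol, so a claim of selectivity would need a comparable sucrose session. That limits the breadth of our conclusion without undoing it.

We would conclude that intraventricular MS-275 reduces how hard these male rats will work for ethanol, most plausibly by lowering their motivation to obtain it. That fits a role for class I HDACs, though it does not yet identify the isoform or brain region responsible.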